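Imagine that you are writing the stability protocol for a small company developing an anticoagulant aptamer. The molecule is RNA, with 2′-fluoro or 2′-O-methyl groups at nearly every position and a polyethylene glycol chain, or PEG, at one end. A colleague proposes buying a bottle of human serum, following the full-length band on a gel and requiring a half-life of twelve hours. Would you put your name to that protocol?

I wouldn't, because whoever picks the bottle may be picking the answer. For this kind of RNA, half-lives differ more than tenfold between human sera. A molecule can last all day in one and be half gone in another within minutes to a couple of hours. Your twelve-hour line sits right between those outcomes. And don't count on the PEG, because attaching it does not ensure protection.

So here is what you write. Take your usual serum and at least three separate human sera. None should be heat-inactivated, and you handle every one the same way. That is the most important change you will make.

Then put a reference aptamer beside your candidate. You want similar chemistry, and since yours has PEG, the reference should too. Pegaptanib in its PEGylated form would fit. If both vanish quickly in a serum, you know the trouble isn't unique to your molecule. But please don't turn the reference into a finishing line. That drug goes into the eye, and outlasting it doesn't tell you that yours is stable enough in blood.

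Set up duplicates at 37 degrees. Sample at zero, fifteen minutes, one hour, four hours and twenty-four hours. Run a denaturing gel, divide each full-length band by its starting value and estimate when half is gone. If more than half is left at the end, write "over a day". Can you rank two molecules that both say "over a day"? You can't, and they could differ severalfold.

Now look across the sera. If they agree, use your usual bottle for routine work, remembering that an unusual, harsher serum could lie outside your handful. If they differ severalfold, start by trying the whole set as your standard test, with each serum reported separately, and see whether your candidate keeps its place against the reference. You will still measure circulation time in vivo, because clearance counts too.

Send the protocol back, and ask for several sera and a reference before anyone passes or fails this molecule.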